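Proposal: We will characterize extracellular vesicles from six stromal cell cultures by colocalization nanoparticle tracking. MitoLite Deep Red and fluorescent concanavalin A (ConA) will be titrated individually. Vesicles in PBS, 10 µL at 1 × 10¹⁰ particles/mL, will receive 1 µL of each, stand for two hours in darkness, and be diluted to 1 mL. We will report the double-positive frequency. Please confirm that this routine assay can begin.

Review: The reagents are optimized apart but used together. Individual titration cannot reveal what one probe does to another, and separate targets are little protection when both lie on a particle small enough for crowding or quenching to matter.

For these two, interference is known, although its mechanism is not. Co-incubation can reduce MitoLite positives to almost nothing and may distort the ConA count as well. All six cultures could agree closely on a double-positive frequency that is far too low.

Please revise the method so that MitoLite goes in first. Keep your volumes, allow it about an hour at room temperature as an initial guess, and then add ConA, without washing, for the remaining hour. Because the evidence comes from few vesicle sources, begin by splitting one preparation into unstained, single-stained, simultaneous and sequential aliquots, matching concentrations and exposure times as closely as possible. Calculate each channel's retention as its positive fraction after dual staining divided by that after single staining. Should sequential staining still lose more than replicate variation explains, extend the first incubation or lower the ConA, and test again.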